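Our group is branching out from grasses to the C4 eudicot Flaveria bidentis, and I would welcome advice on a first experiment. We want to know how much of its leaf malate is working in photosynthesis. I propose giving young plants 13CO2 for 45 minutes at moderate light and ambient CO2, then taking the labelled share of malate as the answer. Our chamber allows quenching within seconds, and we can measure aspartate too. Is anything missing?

You are missing the start of the curve. In maize at moderate light, part of the malate picks up label slowly, so a late reading can be twice what early labelling indicates, or more. Even there, results vary from lab to lab. The early calculation is known to be usable in young C4 grasses, so check it before relying on it in your eudicot.

Run one steady-state series with replicates at 0, 5, 10 and 20 seconds and 1, 2, 5, 30, 45 and 60 minutes. Look for a single-phase fall in unlabelled aspartate to beneath 10–20% within two minutes. To test the labelling itself, add the 0–5 second slopes of singly labelled malate and aspartate amounts. Together they should at least equal net CO2 uptake.

Next, graph the unlabelled percentages through 20 seconds, with aspartate horizontal and malate vertical. Extend the fitted line to zero aspartate and subtract that malate value from 100. This is the active share, supposing it labels as promptly as aspartate.

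Set it beside the late value, with confidence intervals. Once the checks pass, lead with the early figure and its assumption, and present any higher plateau as a ceiling.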